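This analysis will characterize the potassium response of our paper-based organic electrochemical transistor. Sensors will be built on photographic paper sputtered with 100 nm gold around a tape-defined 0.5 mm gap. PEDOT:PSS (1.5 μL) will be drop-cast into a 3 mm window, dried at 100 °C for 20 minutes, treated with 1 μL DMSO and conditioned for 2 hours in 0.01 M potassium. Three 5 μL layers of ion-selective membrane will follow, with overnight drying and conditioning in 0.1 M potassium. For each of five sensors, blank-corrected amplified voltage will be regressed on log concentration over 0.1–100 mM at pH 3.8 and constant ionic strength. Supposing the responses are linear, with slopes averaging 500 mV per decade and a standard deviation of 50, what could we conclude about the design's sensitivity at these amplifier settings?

Each sensor will contribute one slope, making the separately fabricated device the unit of replication. Drop-casting will give somewhat different channel and membrane thicknesses, and channel thickness in particular affects transconductance. This would undermine a claim about the design if it rested on one device, or if slopes varied about as much as their mean. Here, five sensors each undergo their own casting, so that variation is already included in the standard deviation, which is only 10% of the mean.

The standard error is 50 divided by the square root of five, or about 22 mV per decade. With four degrees of freedom, the 95% confidence interval for the mean is approximately 440 to 560 mV per decade. We will report the individual slopes alongside this interval.

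We would conclude that, at these amplifier settings, the design has a sensitivity of about 500 mV per decade over 0.1–100 mM potassium at pH 3.8 and constant ionic strength, with roughly 10% variation between sensors.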